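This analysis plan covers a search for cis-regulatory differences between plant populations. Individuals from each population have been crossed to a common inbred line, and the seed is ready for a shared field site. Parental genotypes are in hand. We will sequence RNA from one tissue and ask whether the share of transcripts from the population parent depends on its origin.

These data come from plants cut one by one while light, temperature and circadian phase change. Alleles may respond unequally, so even a 90-minute harvest can move ratios at more genes than origin does.

We will therefore pair populations within randomised blocks, interleave their harvest and log the sequence. Each gene's precision-weighted log2 allelic ratio will be regressed on population, block, team and a team-specific cubic in order. We will report gene counts for both order and population. Any groups harvested consecutively will be declared confounded and sampled again.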